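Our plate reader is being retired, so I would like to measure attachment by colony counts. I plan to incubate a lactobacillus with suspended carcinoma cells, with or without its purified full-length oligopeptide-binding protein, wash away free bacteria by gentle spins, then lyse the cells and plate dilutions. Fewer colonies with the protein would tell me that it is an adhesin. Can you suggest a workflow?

Settle which form of the protein to add first. The intact Lactobacillus plantarum protein Lp_0018 binds bacteria and carcinoma cells simultaneously, and at 10 µg/ml that link raises adhesion by a factor of about ten to thirty. Yours may do the same, and linked bacteria will travel with the cells onto your agar.

1. Measure binding of tagged protein to each partner separately, taking even slight bacterial binding seriously. Inspect for aggregates, which could distort colony counts.
2. Compare the intact protein with albumin. Keep it if there is neither bacterial binding nor extra adhesion.
3. Otherwise, express the substrate-binding domain without the N-terminal region. Adjust its ends until it binds the cells and no longer binds bacteria.
4. Incubate parallel tubes for an hour with domain, intact protein or albumin at 10 µg/ml. Wash three times, lyse and plate. Include tubes without host cells to measure carryover.

Any inhibition will probably be partial, so replicate well, and retry unchanged counts with more protein or a different line. Base your verdict on the form that binds only the carcinoma cells.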